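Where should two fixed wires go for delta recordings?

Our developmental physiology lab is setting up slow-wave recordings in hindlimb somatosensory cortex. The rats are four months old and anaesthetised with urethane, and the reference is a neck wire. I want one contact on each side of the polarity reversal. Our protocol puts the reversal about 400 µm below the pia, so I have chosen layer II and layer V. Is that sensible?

The usual approach is to borrow adult landmarks, and its flaw appears in pups. At postnatal days 14–16, layer thickness is nearly adult but middle-layer synaptic currents are immature. Delta therefore reverses gradually at about 750–900 µm and is most negative in layer VI, so copied or scaled depths are too shallow.

Your rats are four months old, so those currents have matured and your protocol applies. Expect an abrupt reversal near 400 µm and the largest negativity in layer V. Place the wires as you planned.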